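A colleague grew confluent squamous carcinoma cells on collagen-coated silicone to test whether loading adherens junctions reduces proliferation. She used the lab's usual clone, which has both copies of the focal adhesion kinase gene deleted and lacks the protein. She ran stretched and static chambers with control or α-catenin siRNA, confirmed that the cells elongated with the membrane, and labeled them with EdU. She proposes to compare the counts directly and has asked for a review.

The clone has no focal adhesion kinase (FAK), so her direct comparison is appropriate. In cells that express it, stretching the substrate can activate FAK and stimulate enough proliferation to obscure inhibition from junctions, even when focal adhesions are hard to see. Such cells call for FAK inhibition throughout the experiment. Here the inhibitor would have no intended target, and she can proceed without it.

For each siRNA, she should divide the EdU-positive fraction under stretch by the static fraction from the same run. She should then compare the logged ratios across at least four independent experiments. A control ratio below one that moves toward one after α-catenin depletion would support junction-dependent inhibition. If both ratios sit near one, she can report no detectable effect under these conditions, having already shown that strain reaches the cells.

Laboratories have reached differing results on junctional load, which stimulates growth in some epithelia. She should therefore check that the direction is consistent across her repeats and limit the conclusion to this clone.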